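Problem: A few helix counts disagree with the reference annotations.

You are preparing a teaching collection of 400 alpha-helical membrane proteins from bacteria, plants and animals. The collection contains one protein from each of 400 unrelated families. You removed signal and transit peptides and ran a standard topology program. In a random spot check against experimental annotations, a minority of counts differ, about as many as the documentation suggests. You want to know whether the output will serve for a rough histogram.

Diagnosis: This is ordinary prediction error, and the output will serve.

Published accuracy becomes a poor guide when the input consists of many members of one family. Similar sequences can then trigger a single weakness over and over, so that even a highly ranked program miscounts a large share of them. That situation calls for testing several predictors within the family and using curated annotations or a consensus constrained by experimental evidence.

Your collection has only one protein per family, so no family's awkward helix is multiplied. It resembles the nonredundant sets on which general benchmarks are measured, and your spot check agrees with the advertised performance.

Action: Keep the program and draw the histogram. Label the counts as predicted, give the software version, and cite the general accuracy as an approximate guide. Correct the errors you have already found. Because the same tool can perform differently in different labs, report your spot check and repeat it if the pipeline changes. You do not need to calibrate each family separately.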